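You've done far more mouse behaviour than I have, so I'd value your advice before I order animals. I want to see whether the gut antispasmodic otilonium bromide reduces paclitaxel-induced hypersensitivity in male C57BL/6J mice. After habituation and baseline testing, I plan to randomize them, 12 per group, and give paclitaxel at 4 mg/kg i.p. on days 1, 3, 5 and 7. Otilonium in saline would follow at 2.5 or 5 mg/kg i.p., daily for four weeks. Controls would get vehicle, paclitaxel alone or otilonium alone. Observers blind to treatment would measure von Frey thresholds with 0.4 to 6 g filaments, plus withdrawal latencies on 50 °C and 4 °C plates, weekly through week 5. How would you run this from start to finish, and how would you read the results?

All your readouts need a movement, so my first thought is whether sedation could pass for relief. But otilonium is a permanently charged quaternary ammonium compound, so little should reach the brain even after injection, and your otilonium-only mice would reveal generally slowed responses. I wouldn't change the design for that.

I'd habituate for three days, take two baselines, and randomize across cages, balancing thresholds. Match vehicle injections, use 5 mg/kg for otilonium alone, and weigh regularly. Test at a fixed hour before the daily dose, starting with up-down von Frey, then the plates, with rests between and preset cut-offs, such as 30 seconds for heat. Analyse log thresholds and latencies with a treatment-by-time mixed model, comparing each dose with paclitaxel alone.

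Paclitaxel should lower thresholds and shorten cold latencies within a week or two, with heat less consistent. So go ahead, and read recovery towards vehicle values, with otilonium-only mice unchanged, as reduced hypersensitivity, especially if it is dose-related. Curves that track paclitaxel alone mean no detectable benefit at these doses.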